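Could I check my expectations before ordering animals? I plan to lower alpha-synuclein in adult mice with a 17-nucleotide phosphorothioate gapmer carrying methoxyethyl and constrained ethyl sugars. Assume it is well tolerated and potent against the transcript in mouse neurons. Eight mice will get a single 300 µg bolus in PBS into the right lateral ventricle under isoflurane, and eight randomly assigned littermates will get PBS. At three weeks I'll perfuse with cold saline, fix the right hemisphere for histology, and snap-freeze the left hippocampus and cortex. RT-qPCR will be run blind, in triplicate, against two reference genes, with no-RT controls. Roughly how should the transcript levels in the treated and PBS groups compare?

My first question is whether the drug reaches the tissue being measured, since it goes into the right ventricle and the RNA comes from the left hemisphere. A bolus of several microlitres is large relative to a mouse's ventricles, so it should pass through the connected ventricular system into the subarachnoid space and bathe both sides. Phosphorothioate gapmers are taken up widely, remain active for weeks to months, and have only millimetres to travel here. To erase the effect, left-sided exposure would have to be a small fraction of right-sided exposure. After a correctly placed 300 µg dose, I would expect only modest asymmetry. A missed ventricle would more likely show up as one poorly responding animal.

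Next I ask what the qPCR actually counts, which is RNA that can be copied across the amplicon. Could residual gapmer bind that RNA and block reverse transcription, imitating knockdown? It would have to survive purification and occupy much of the target, and it would matter mainly if its site lay within or near the amplicon. Column purification removes most of such a short oligonucleotide, and placing the amplicon away from that site makes this a minor concern. Blood also contains alpha-synuclein transcript that could mask a decrease, but perfusion and the abundant neuronal message make that contribution small. If the gapmer did nothing in the brain, I would therefore expect overlapping groups with a ratio near one.

I expect clearly lower Snca transcript in the treated mice in both left hippocampus and left cortex. As a rough estimate, levels should be 20 to 50 percent of the PBS values, a delay of about one to two and a half cycles after normalisation, with hippocampus perhaps responding somewhat more. Three weeks is well within the period of strong knockdown, and I would go ahead as planned.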